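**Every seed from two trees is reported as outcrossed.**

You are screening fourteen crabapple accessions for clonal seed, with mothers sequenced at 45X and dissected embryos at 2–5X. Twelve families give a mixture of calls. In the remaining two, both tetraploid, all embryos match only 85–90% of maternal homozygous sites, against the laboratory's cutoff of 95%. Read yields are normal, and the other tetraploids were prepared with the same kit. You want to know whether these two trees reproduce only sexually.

These percentages come from comparing sparse embryo reads with a well-established maternal genotype, so a technical miscall lowers them just as a pollen allele does. Some genotypes generate enough background mismatch to put their own DNA ten or more points below normal. Well-behaved tetraploids on the same run cannot tell you whether these trees do.

**What to do**

1. Withdraw the calls for both families for now.
2. Run each mother as though she were an embryo. Make one to three independent libraries and sequence them at 2–5X beside embryos, known clones and sexual controls. This is the deciding test. Downsampling her 45X file is useful only for tuning filters.
3. Filter to reliable biallelic SNPs with at least 10–12 reads of support, spaced at one per kilobase. Obtain separate homozygous and heterozygous match scores from no fewer than 50 sites apiece.
4. Compare replicates tree by tree. If a suspect mother scores with the other twelve, keep the common cutoff, because her embryos' mismatches are probably real. If she also lands at 85–90%, they show no evidence of foreign alleles, and she needs a separate model.
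5. Derive each group's cutoffs from its controls by fifth-percentile quantile regression, checking whether coverage and control type matter.
6. If a group has no known clones, relax its heterozygous cutoff by the amount that known clones trail ordinary replicates at the fifth percentile. This may be only about a point.
7. Reclassify. Two passes suggest a clone or possibly a selfed unreduced egg, and two failures suggest outcrossing. A low heterozygous score alone points to selfing. A low homozygous score alone points to an outcrossed unreduced egg or a genetically similar father.

**If doubt remains**

Expect roughly 5% of true clones to miss each cutoff, and possibly many more in affected families even after correction. The effect is thinly documented and its cause is unknown. Check both families and any borderline calls using embryo-to-endosperm ratios from flow cytometry, preferably on seed from the same picking.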